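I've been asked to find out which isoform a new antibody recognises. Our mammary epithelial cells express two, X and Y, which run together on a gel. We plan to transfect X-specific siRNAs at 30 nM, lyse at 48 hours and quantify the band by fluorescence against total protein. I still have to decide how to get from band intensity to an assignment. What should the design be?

I'd be identifying a signal by removing one candidate and seeing whether it fades. That is safe only if the rival candidate is unaffected, and two outputs of one gene may be coupled within the cell.

Y is the rival. At the RNA level, siRNAs against one isoform often lower or raise the other, usually less than the target, possibly through feedback. If protein follows, a fall in Y could make a Y antibody seem to recognise X. A rise could make an antibody that sees both look indifferent to X.

So I'll use four separate siRNAs per isoform, plus non-targeting controls, and split every sample between the blot and qPCR for X, Y and a shared region. After three independent transfections, I'll ask whether the band tracks measured X, measured Y or their total. Any siRNA that lowers both about equally will count as whole-gene knockdown and stay out of the assignment.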